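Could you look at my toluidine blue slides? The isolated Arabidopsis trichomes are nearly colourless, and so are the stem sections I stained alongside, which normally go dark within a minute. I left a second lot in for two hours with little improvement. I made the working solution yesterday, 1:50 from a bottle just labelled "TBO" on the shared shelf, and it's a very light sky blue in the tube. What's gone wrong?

Your working solution is almost certainly too dilute. The stem sections failed too, which points to the stain, and toluidine blue at the usual 0.02 to 0.05% is deep blue in the tube. The shared bottle was probably already at working strength, so your 1:50 dilution would have left only about 0.001%.

To check, put a drop straight from the bottle on a spare stem section for one minute, then rinse with water. If it stains normally, use it undiluted. If it goes nearly black, try 1:5 or 1:10. If it stays pale, the bottle is too weak or isn't what you think it is.

For results you want to repeat, I would make your own. Dissolve 50 mg of toluidine blue O in 100 mL of water, or 0.1 M phosphate buffer at pH 6.8, then filter it and label it with the concentration, solvent and date. Stain the trichomes for about five minutes if they were released by vortexing. Unfixed ones released by gentle stirring take up dye more slowly, probably because they are less damaged, so give those about an hour in a closed tube. Rinse briefly and mount in water, since ethanol strips the dye. Your pale samples can simply be restained.

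Keep including a stem section, which should show pink-purple pith and blue-green xylem. If that works but the trichomes stay faint, wash them twice more in water, because leftover isolation buffer salts compete with the dye, and stain for longer.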